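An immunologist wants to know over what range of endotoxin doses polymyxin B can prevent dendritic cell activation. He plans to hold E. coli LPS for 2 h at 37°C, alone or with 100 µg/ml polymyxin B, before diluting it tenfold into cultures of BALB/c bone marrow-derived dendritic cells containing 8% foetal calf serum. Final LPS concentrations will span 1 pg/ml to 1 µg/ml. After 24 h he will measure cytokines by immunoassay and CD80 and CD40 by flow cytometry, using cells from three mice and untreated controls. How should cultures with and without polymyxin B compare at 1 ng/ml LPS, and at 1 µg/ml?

During the two-hour preincubation, an LPS molecule meets a large excess of polymyxin B, which binds its lipid A reversibly. On dilution, it enters medium containing 10 µg/ml polymyxin B, together with serum LPS-binding protein and CD14. Over the next 24 hours, any molecule that escapes can be passed to TLR4–MD-2. A dendritic cell sensing it signals within minutes, secretes cytokines over hours, and still displays raised CD80 and CD40 at harvest.

The cell also experiences polymyxin B throughout, which could injure or mature it. However, it never meets the 100 µg/ml preincubation concentration, and 10 µg/ml in serum is generally well tolerated. Erasing a cytokine response would require extensive death, and mimicking LPS would require strong maturation. Neither is likely, and a polymyxin-only well with a viability stain would reveal any small baseline shift.

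Incomplete capture matters more, but it sets the very limit being measured. At 1 ng/ml LPS, polymyxin B is in 10,000-fold mass excess, and the residual activity should lie near or below the response threshold. At 1 µg/ml, the excess is only tenfold. Even 99% neutralisation would leave the equivalent of 10 ng/ml, enough for strong activation.

At 1 ng/ml, therefore, LPS alone should clearly raise cytokines, CD80 and CD40, while cultures with polymyxin B should stay at or near untreated levels. At 1 µg/ml, both sets should be strongly activated. Some cytokines may be partly reduced, but CD80 and CD40 should approach the LPS-only values. Protection should fade between these doses, at a rough estimate in the tens of ng/ml.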